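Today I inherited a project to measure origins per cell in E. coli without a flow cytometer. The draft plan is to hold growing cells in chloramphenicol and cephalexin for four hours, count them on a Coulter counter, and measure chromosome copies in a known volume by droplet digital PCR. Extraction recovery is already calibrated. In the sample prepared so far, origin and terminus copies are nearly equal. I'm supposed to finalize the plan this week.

Equal origin and terminus copies tell me that the forks finished. They don't tell me when the last ones started, and neither would clean cytometry peaks. Translation ceases almost immediately in chloramphenicol, while initiation persists longer than in rifampicin. My droplets will faithfully count the resulting extra chromosomes, perhaps a quarter more than the origins I wanted.

So the drug has to change. I'll dose exponential cells with rifampicin at 300 µg/ml and cephalexin at 36 µg/ml simultaneously. Over about four hours, I'll check that cell numbers hold steady and the origin-to-terminus ratio approaches one. Then I'll divide recovery-corrected terminus copies per millilitre by cells per millilitre.

The evidence across labs is mixed, which makes a local check worthwhile. Half of my first culture will receive chloramphenicol at 200 µg/ml with cephalexin, and I'll divide its result by the rifampicin result.

The existing sample goes down as chromosomes per cell after chloramphenicol runout, an upper bound on origins if division stayed blocked. I also need the strain's genotype, since hyperactive or heavily overproduced DnaA can defeat rifampicin too.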